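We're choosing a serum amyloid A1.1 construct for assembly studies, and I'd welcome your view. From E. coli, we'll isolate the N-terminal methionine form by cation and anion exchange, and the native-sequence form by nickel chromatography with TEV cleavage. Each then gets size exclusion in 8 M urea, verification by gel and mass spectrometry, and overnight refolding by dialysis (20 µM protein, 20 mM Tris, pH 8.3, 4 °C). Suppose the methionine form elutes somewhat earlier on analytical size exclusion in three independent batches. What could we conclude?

Size exclusion separates by hydrodynamic size. Methionine adds only about 1% to this protein's mass, so a reproducible shift implies altered assembly or shape.

Could the different purification routes be responsible? That would require structure or bound ions to survive size exclusion in 8 M urea and subsequent dialysis. Those shared steps unfold this small, cysteine-free protein and remove salts and nickel, making such carryover unlikely.

At matched loading, you can conclude that the extra methionine favours larger or less compact assemblies under these conditions. Multi-angle light scattering would distinguish the two. Choose the native-sequence construct for your assembly studies.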